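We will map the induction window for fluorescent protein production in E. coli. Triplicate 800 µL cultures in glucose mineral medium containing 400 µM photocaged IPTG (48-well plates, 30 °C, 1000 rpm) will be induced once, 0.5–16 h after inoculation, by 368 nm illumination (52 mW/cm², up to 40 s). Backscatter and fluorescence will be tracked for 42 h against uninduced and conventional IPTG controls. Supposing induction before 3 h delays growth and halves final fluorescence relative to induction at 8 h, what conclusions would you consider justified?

Let's imagine we blamed early induction and were wrong. What could our controls have missed? Neither unilluminated cultures nor those given ordinary IPTG experience the ultraviolet pulse, and young, dilute cultures shade themselves least, so light damage could masquerade as a timing effect.

Our maximum dose is 52 mW/cm² times 40 s, or about 2.1 J/cm². DNA absorbs very weakly at 368 nm, and substantial killing of E. coli generally takes roughly tens of J/cm² or more. We might get a brief growth lag, but we would need lasting damage to halve fluorescence at 42 h, since a briefly delayed culture still has its glucose available. That is unlikely here. Expression burden fits much better, because inducing a small population diverts resources from growth over many generations. If conventional IPTG added at the same times gives the same pattern, we have the effect without any light.

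We can therefore conclude that induction before 3 h impairs growth and halves final fluorescent output, and that 8 h is the better induction time under these conditions, most likely because biomass accumulates before the burden begins. We should locate the optimum from the full time series and report it against backscatter at induction, since clock time will shift with inoculum and medium.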